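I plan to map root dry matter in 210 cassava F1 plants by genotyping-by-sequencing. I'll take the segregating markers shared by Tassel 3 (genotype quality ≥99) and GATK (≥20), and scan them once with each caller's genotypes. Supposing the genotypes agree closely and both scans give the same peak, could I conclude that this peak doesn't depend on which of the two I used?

**Best answer**

Checking only the overlap leaves false discoveries uncounted, which matters whenever stray errors can enter a result as finds. Crystallographers meet this when wobbling protein loops register as bound molecules.

Here, false heterozygotes at monomorphic sites may well give Tassel about thirty times more spurious SNPs. To rank the complete outputs, you would count errors within Mendelian classes defined by heterozygosity and allele frequency.

But your claim concerns a peak computed entirely from the markers you compared. However many false sites lie elsewhere, they enter neither scan. So yes, report that the peak holds with either caller's genotypes at those markers.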